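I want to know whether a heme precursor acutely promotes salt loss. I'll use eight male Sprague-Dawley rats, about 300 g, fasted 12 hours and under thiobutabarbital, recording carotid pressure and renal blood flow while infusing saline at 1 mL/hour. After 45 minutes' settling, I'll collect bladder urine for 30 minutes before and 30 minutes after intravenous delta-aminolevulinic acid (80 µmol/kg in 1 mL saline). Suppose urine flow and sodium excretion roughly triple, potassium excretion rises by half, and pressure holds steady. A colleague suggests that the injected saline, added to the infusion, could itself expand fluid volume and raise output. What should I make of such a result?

Let's put the saline on the board first. Our 1 mL bolus carries about 154 µmol of sodium into roughly 60 to 75 mL of extracellular fluid, an expansion of about 1.5%. If we assume a baseline excretion of roughly 0.5 to 1 µmol/min, tripling means an extra 30 to 60 µmol over the collection. The bolus contains enough, but the kidneys would have to shed a fifth to two-fifths of it within half an hour. Fasted, anaesthetised, freshly operated rats tend to retain sodium, and our infusion does little more than replace losses. Deliberate volume expansion usually takes several percent of body weight, whereas we are adding 0.3%. We might see a modest rise from the saline and continued settling, but tripling would be surprising.

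Next we look at what else is in the syringe. Aminolevulinic acid usually comes as the hydrochloride, so our 24 µmol dose makes an acidic solution unless neutralised. Against roughly 1,500 µmol of extracellular bicarbonate, that acid is readily buffered. Could the compound instead pull water out osmotically? Even if all of it and its chloride reached the urine, about 50 µosmol would carry roughly 50 to 150 µL. Tripling a typical flow requires several hundred extra microlitres, and complete excretion in 30 minutes is a generous assumption. This too is at most a minor contributor.

So we should read the result as most likely a real acute diuretic and natriuretic effect of aminolevulinic acid, with a smaller potassium loss consistent with increased distal flow. Steady pressure argues against pressure natriuresis, and our blood flow trace will help show whether renal vasodilation contributed. A matched 1 mL vehicle group would measure the saline and time contribution, which we expect to trim the effect without erasing it. We would need separate evidence to attribute the response to heme formation.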